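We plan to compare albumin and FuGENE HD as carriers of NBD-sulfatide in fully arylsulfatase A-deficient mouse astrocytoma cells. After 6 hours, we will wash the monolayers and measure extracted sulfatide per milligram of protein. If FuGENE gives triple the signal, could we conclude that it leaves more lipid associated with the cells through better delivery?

Unequal cell numbers might worry a reviewer, but your protein normalisation handles them.

You are discarding liquid before measuring, which misleads when a distinctive share of the target goes with it. Zinc-induced vimentin bundles, for instance, probably vanish from microscope grids during preparation. In cells that degrade sulfatide, labelled products largely escape into the medium, so differences in breakdown could masquerade as differences in delivery.

That requires breakdown, however, and your fully deficient line releases almost no products. Your conclusion would stand, and three to four times albumin's value is expected, probably because anionic sulfatide is carried like DNA. Use 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per 35 mm dish, match the lipid dose on albumin, and analyse the washed cells as planned.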